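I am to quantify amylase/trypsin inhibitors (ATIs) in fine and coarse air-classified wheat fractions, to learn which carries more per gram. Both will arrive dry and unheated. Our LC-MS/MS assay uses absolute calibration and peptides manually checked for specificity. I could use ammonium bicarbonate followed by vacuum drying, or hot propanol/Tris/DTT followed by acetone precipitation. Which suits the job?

Confusing near-identical inhibitors is the obvious hazard, but the peptide checks deal with that. What bothers me is that I will see only what survives preparation. If survival varies between proteins, I get a smaller, skewed sample, and an overall quality score may never show it. Functional brain imaging has that logical gap: after bad frames are cut, a check on average motion can pass although the results still depend on how many frames each person lost.

My tempting score would be protein yield, which mostly reflects gluten. ATIs could slip into the residue or the acetone almost unnoticed, and whichever fraction holds more of the vulnerable ones would be understated most. I could point the miller to the wrong stream.

I wouldn't have guessed the direction, but in ordinary flour bicarbonate can give the higher ATI sum. The propanol route particularly shortchanges 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, for reasons not yet separated. Other groups' results are uneven, and I can only suspect that these fractions follow suit.

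Bicarbonate is my provisional choice: 50 mg of sample, extracted twice for 30 minutes at room temperature in 0.5 mL of 50 mM buffer, pH 7.8, then pooled and dried. First I'll take both fractions through both routes in triplicate, watching those three inhibitors especially.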